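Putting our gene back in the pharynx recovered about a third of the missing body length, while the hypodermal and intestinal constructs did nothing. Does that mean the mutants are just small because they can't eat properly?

Not necessarily. Poor feeding could contribute, but the pharynx might also influence growth through signalling, and two thirds of the deficit remains unexplained. Pharyngeal expression of some Sma pathway genes, for example, can partly restore length.

I'd work through it in this order:

1. Measure feeding in wild type, mutants and rescued animals. Count pumps for 30 seconds in about 15 young adults each on food, and check fluorescent bead uptake, since normal pumping can still be ineffective. Normal intake in mutants argues strongly against your explanation.
2. Compare them with eat-2 mutants. Underfed worms are typically pale, thin and slow to develop. Measure length 24 hours after mid-L4 so that delay doesn't masquerade as smallness.
3. Express the same cDNA from its own promoter. Full rescue suggests that your pharyngeal construct misses a tissue or the right expression level, whereas partial rescue points to isoform, dose or mosaicism.
4. Confirm that the hypodermal and intestinal constructs are expressed, then combine each with the pharyngeal one. Their contribution may only show once the pharynx works. If you used rol-6 or dpy-7, these collagen promoters can fail to restore length with a Smad despite being active in hypodermis, possibly because they cycle with the moults. That varies between labs and may not hold for your gene, so check with an elt-3 version. If neither tissue helps, try neurons.

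The most informative result would be pharyngeal rescue restoring intake completely while the animals stay short. Feeding would then explain part of the phenotype at most.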